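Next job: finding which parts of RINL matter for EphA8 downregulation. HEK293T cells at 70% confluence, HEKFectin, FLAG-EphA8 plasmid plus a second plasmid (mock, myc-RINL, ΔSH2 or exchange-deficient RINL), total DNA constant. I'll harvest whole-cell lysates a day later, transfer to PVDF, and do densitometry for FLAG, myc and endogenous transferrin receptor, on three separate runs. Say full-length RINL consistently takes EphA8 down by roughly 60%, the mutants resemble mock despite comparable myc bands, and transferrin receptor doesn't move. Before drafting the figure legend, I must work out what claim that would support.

Densitometry against an endogenous reference works most simply in a uniform population, where both proteins come from the same cells. Your EphA8 comes only from transfected cells, while transferrin receptor comes from all of them, so its steady band cannot show equal plasmid delivery. RINL could therefore be lowering EphA8 by competing for uptake or expression. However, that would require a 2.5-fold suppression peculiar to the full-length construct. Total DNA is constant, and your comparably expressed mutants impose nearly the same burden without any effect, which makes competition unlikely.

The mutants could also be misfolded despite normal myc bands. Comparable accumulation argues against gross instability, and any subtler defect would limit the mechanistic interpretation without changing the finding that each alteration abolishes the effect.

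Your legend can say: "Co-expression of RINL reduces steady-state FLAG-EphA8 by approximately 60% in HEK293T cells without altering endogenous transferrin receptor. Comparably expressed ΔSH2 and exchange-deficient mutants do not, indicating that the reduction requires the SH2 domain and exchange activity of RINL." Keep the wording to receptor levels, since you have not measured degradation rate or binding.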